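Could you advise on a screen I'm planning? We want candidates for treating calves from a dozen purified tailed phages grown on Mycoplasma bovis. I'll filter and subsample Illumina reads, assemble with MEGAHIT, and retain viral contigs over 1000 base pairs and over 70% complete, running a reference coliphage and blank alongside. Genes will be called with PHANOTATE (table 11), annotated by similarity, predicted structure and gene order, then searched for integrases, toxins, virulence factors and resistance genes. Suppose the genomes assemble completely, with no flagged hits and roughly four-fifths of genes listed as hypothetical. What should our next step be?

The host matters for your gene calling. Mycoplasma bovis reads UGA as tryptophan, and phages that depend on its translation machinery are expected to do the same. Table 11 treats UGA as a stop. Because mycoplasmas use it for most of their tryptophans, many genes, especially long ones, would be split, truncated or missed.

That could hide an integrase or harmful gene, since fragments match poorly by both sequence and predicted structure. Four-fifths hypothetical is possible for unfamiliar phages, but here it is probably inflated by fragmentation. Your coliphage would annotate normally because table 11 suits it, and complete assemblies say nothing about correct translation. The absence of hits therefore isn't yet evidence of safety.

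Your next step should be to re-call the genes on the existing assemblies with table 4, using a caller that supports it, such as Prodigal, and repeat all the annotation and screening. Expect longer genes and intact terminases and polymerases where there were adjacent fragments. Also search the DNA for resistance genes and in six-frame table 4 translation for integrases, other recombinases, repressors and virulence factors. Only then shortlist phages for lysogeny, host-range and killing tests ahead of any calf work.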